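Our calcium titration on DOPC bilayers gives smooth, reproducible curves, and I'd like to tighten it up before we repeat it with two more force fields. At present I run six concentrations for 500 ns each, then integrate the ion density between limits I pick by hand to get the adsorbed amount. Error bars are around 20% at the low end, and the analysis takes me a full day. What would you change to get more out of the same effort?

I'd replace the hand-picked limits with a scripted surface excess and contact count, then move simulation time toward the low concentrations. That should save most of the day and make the force fields directly comparable.

1. Centre each frame on the bilayer and define bulk as the region where the ion and water profiles are flat. The excess per leaflet is half of what remains after subtracting the total water count times the bulk calcium-to-water ratio from the total calcium count. This needs no limits around the peak.

2. In the same MDAnalysis script, count calcium within about 0.325 nm of any phosphate or carbonyl oxygen, checking the cutoff against the first RDF minimum in each model. Count each ion once and divide by the total number of lipids. Make this your main comparison of binding, keeping the excess for total accumulation. Hydrated and bound ions can sit at the same depth, so a model with pair corrections (NBFIX) can give much the same profile as a scaled-charge one while binding far fewer ions. Try it on your existing runs first.

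3. Use that count to choose the equilibration period and estimate the correlation time, then block average. Also count binding and unbinding events, because a smooth profile can come from a few ions that never leave.

4. Spend the same 3 µs on four concentrations, for example 1,200, 900, 500 and 400 ns from lowest to highest. Errors fall with the square root of time, so expect 20% to become roughly 13%. Keep all six if the curve's shape is itself the question.

5. Fit all the contact counts for each model together against measured bulk concentration, using a Langmuir isotherm with a Gouy-Chapman correction, and bootstrap over blocks. The binding constant should be better determined than any single low point.

If exchange is fast, split the longer runs into independent replicas for more trustworthy errors. If ions stay bound for hundreds of nanoseconds, keep the runs long, or use umbrella sampling for the dilute limit. Hydrogen mass repartitioning with a 4 fs step can nearly double throughput where it's validated for the force field.

Before launching the other two series, run one middle concentration with each, since exchange times vary greatly between calcium models and will tell you how to divide the time.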